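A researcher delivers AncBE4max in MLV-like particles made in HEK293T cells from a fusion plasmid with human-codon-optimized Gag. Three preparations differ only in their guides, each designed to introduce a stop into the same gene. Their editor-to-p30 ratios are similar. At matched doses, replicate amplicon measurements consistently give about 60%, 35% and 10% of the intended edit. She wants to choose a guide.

Observed editing reflects both editor supply and how effectively a guide directs it. Native Gag codons can restrict supply because Gag and editor are translated together. Here Gag is already humanized, so that cause is absent, and the ordinary comparison applies.

Editor supplied equals particle dose times editor per particle. Both factors match, so the differences reflect guide performance in this formulation. Sequencing samples the resulting alleles, giving efficiency = intended-edit reads / total aligned reads. She should average the replicates and choose the 60% guide, after the usual bystander and off-target checks.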